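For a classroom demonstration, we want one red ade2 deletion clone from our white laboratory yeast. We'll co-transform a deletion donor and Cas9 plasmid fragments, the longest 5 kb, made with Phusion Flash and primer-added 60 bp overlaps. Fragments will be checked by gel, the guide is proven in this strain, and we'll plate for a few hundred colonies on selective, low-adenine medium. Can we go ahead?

An ineffective guide would be most people's first thought, but yours is proven. What catches my eye is identity being judged by size, which lets a shortened molecule pass for the expected one. A bacterial wall peptide missing its first residue, for example, can weigh exactly the same as a different, untrimmed peptide.

Your long fragment may well include molecules with incomplete overlaps, invisible on a gel. Yeast can then close the plasmid without Cas9, lowering the edited fraction. That would matter if you were measuring efficiency or screening laboriously.

But you need just one clone, and it announces itself by colour. Even if most colonies stay white, you should have plenty of red ones, so extra end checks or another polymerase would gain you nothing. Run it as written, restreak a red colony and confirm the deletion in the usual way.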